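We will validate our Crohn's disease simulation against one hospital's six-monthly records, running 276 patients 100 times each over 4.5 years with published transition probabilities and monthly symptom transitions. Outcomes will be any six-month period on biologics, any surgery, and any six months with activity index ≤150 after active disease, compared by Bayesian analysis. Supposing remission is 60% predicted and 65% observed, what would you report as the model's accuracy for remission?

Let's trace what each step does to a remission. The simulation produces monthly states, while the hospital records one entry every six months. If we require six consecutive simulated months at or below 150, one brief flare disqualifies the episode. The same flare between hospital visits can vanish, so the two percentages may count different events.

Could that matter against a five-point gap? With an illustrative monthly relapse risk of 5–10%, only roughly 60–75% of remissions survive five further transitions. Repeated chances over 4.5 years soften that loss, but changing the duration rule could readily close or reverse the gap.

The 100 runs also smooth simulation noise without adding patients. With 276 people, the observed 65% carries a 95% interval of roughly 59–71%, wider if only some had active disease.

We would report 60% predicted against 65% observed, five percentage points low under these definitions, with the credible interval for the difference. We would not call this 92% or 95% accuracy, since agreement depends on the scoring rule and says nothing about which patients remit. Before claiming validation, we should sample the simulated histories at the hospital's visit times, apply an identical remission rule to both, and show how the gap moves with the required duration.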